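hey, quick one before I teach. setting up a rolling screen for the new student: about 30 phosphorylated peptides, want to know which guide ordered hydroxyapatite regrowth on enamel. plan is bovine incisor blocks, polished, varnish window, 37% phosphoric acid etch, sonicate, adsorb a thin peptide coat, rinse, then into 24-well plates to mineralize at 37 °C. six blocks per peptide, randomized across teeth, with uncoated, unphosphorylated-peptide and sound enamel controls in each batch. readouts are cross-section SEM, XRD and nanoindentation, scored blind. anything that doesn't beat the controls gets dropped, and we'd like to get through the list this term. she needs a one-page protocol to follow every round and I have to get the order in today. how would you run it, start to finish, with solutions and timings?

Any new enamel has to come from the liquid in the well, so let's do that sum first. Two millilitres of 1.5 mM calcium can make at most about 0.3 mg of apatite, roughly six micrometres over a 4 mm square window. Growth slows well before that as supersaturation falls, so an unchanged well could make good peptides look like controls.

Stronger solution would encourage precipitation in the liquid, sending mineral onto the plastic or dropping it on the enamel as a false coating. Fluoride can produce aligned crystals without peptide, obscuring our comparison. We therefore want a mild, fluoride-free solution, regularly replaced.

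Could the peptide wash away? Some will, but phosphorylated peptides generally bind apatite well, and retention is part of being a useful coating. Underlying enamel will contribute to XRD and indentation, but the uncoated controls and the varnished edge in cross-section let us distinguish added growth.

For her page, we polish, varnish around a 4 mm square window, etch for 30 seconds, rinse, and sonicate in water for five minutes. We apply 50 µL of 0.2 mM peptide in HEPES at pH 7 for an hour in a humid box, then rinse three times. Each block stands, window vertical, in 2 mL of freshly mixed, sterile-filtered 1.5 mM calcium chloride, 0.9 mM potassium dihydrogen phosphate, 130 mM potassium chloride and 20 mM HEPES, adjusted to pH 7.0 at 37 °C. After fourteen days in sealed plates, we rinse, dry, run XRD, indent shallowly, and fracture for SEM. Order those reagents and filters today, allowing roughly 170 mL of solution per peptide.

I would run that protocol in overlapping batches, with one firm precaution: replace the mineralizing solution completely every day, including weekends. I am fairly sure that an unrenewed well risks discarding good peptides through mineral starvation, although the fourteen days is a rough starting estimate that the first batch will test.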